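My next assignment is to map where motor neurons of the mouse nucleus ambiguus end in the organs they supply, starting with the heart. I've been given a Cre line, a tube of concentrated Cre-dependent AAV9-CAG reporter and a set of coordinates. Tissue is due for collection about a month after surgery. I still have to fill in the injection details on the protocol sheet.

These maps require mice to outlast a risky interval, because AAV in the ventrolateral medulla can turn abruptly toxic after two or three weeks, before tracing is complete. Using the tube neat could leave me with sick animals and no map. I'll dilute roughly tenfold, aiming for 1–2 × 10¹² vector genomes/ml, and place 50 nl at each of three points along the nucleus. That is reportedly tolerated and still labels cardiac ganglia in stained sections. The evidence is informal, so I'll first watch a few mice daily for the entire month.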